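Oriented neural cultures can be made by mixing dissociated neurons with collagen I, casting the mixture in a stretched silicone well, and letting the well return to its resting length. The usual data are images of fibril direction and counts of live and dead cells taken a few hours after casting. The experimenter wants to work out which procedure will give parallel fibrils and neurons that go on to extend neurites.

Release the mould as fibrils first appear, after about five minutes at room temperature, and only then warm it. Releasing a pre-stretch e shortens the contents by e/(1 + e), so 50% gives one-third compression whenever you release. What changes with time is the material. Partly liquid collagen flows, apparently rotating short fibrils into line. Set collagen buckles and probably passes stress to cells, and most neurons, even rounded ones, can die within three days. Timing therefore outweighs strain. Two-hour counts miss this death, so compare survival with unstretched gels on day 3.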